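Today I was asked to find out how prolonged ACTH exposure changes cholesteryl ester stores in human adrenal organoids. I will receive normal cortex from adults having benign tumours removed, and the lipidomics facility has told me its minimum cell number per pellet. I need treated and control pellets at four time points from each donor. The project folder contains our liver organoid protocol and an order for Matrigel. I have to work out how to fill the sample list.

Every pellet depends on getting cells through passaging, so I must settle the format first. Our liver protocol assumes that individual cells can grow into organoids inside a dome. Adult adrenal cells proliferate only modestly and build organoids by joining their neighbours, and gel probably keeps them apart. If I embed them, I expect adherent growth and the loss of most cells when I split. I will let them aggregate freely in liquid medium.

I will treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature and give them two PBS rinses. The minced tissue gets 30 minutes at 37°C in 1,000 U/mL collagenase I, followed by a 10% serum quench and a 70 µm strainer. About 30,000 cells go into each well, without any matrix.

My base is advanced DMEM/F-12 containing B27, GlutaMAX, HEPES, antimicrobials, N-acetylcysteine (1.25 mM), nicotinamide (10 mM), A83-01 (500 nM) and Y-27632 (5 µM). The growth factors, in ng/mL, are WNT3A at 200, R-spondin1 at 500, EGF and FGF2 at 50 each, FGF7 at 25 and FGF10 at 100. I will renew this every third day without aspirating the clusters. If the first week brings attached cells instead of floating organoids, I will check my coating.

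At each split, recovered cells divided by seeded cells will guide that donor's ratio and schedule. All eight pellets, plus replicates, must be covered by passage three. Organoids can look healthy for months with little expansion, so I need enough wells from the outset.

Before treatment, I want plentiful lipid droplets, a cortisol rise with ACTH, widespread NR5A1 and CYP11B1, little SULT2A1 and virtually no CHGA. My conclusions will apply to fasciculata-like cells without normal zonation.

This approach rests on one laboratory's experience. Should we need a matrix, I will first compare post-passage recovery using a spare aliquot.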